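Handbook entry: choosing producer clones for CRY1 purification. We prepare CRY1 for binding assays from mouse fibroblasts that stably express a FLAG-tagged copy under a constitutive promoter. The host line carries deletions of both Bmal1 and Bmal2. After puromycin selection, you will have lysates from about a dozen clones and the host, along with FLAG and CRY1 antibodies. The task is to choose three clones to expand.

The usual screen keeps clones with more total protein than the host, and it can throw away working clones when the protein represses its own production. CRY1 inhibits CLOCK-BMAL1, lowering endogenous CRY1 and the PER proteins that protect it, so an active clone may contain less than its parent.

That requires a loop to repress. This host has no BMAL proteins, so added CRY1 has no CLOCK-BMAL activity to switch off. Screen by abundance as usual.

1. Harvest clones and host at similar density in the same culture format, because growth conditions can alter CRY1 levels.
2. Blot for FLAG and keep clones with a full-length band, because drug resistance does not guarantee an intact product.
3. Blot equal amounts of lysate for CRY1 and normalize to a total protein stain. Use unsaturated exposures so that strong producers can be told apart.
4. Expand the three clones with the largest increase over the host, since yield is the goal.
5. Repeat the blot before freezing stocks, because transgenes can become silenced during passage.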